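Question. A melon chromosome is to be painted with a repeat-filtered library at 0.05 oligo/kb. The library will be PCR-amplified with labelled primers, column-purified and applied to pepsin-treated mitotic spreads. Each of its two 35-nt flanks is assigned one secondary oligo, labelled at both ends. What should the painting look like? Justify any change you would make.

Model answer. Widespread staining of other chromosomes is unlikely, because repeats have been filtered out.

However, a two-stranded molecule is being detected as though it had one strand. Complementary sequences are different targets, so supplying one detector per end leaves half the targets vacant.

Here both strands hybridize, displaying flanks A and B and their reverse complements. The ceiling averages three dyes per strand instead of five. Expect needlessly faint paint, perhaps with apparent gaps in oligo-poor regions.

I would use four dual-labelled secondaries, comprising both flank sequences and both reverse complements. These can anneal to each other, but in cucumber that doesn't cancel the gain. Melon needs a check with zero, two and four secondaries at identical exposure, which should give increasing brightness. For the full set, add about 1 µL of a 10 µM premix and 1 µL of probe per 20 µL of mix, denature together, and hybridize overnight at 37°C.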